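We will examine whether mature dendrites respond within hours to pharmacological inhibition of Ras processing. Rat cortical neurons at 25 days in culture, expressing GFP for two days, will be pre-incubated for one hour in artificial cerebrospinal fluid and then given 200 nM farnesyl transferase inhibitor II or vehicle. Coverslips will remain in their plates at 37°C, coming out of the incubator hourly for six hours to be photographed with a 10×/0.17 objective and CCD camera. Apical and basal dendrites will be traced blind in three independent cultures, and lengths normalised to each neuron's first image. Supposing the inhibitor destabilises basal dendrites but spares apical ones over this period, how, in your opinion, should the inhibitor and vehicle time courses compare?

The design follows each neuron against its own first image, which removes much of the large variation in starting arbor size. The low-power objective will miss spines and very small tip movements, but it is adequate for following appreciable changes in the length of GFP-filled dendrites.

One might ask whether illumination, cooling and hours in artificial cerebrospinal fluid could cause retraction by themselves. Seven or so brief, low-magnification exposures are a modest light dose, and the cells return to 37°C between them. More importantly, vehicle neurons undergo the same handling, so any resulting drift appears in both curves. Handling would obscure the comparison only if it were severe enough to collapse control arbors, which is unlikely under these conditions and would be obvious in the vehicle images. The apical dendrites provide a further check on general deterioration within each treated cell. Blind tracing across three cultures supports the comparison, with culture accounted for in the repeated-measures analysis.

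All curves will begin at 1.0. Vehicle apical and basal lengths should stay near that value, perhaps drifting slightly. With inhibitor, basal length should fall progressively below vehicle, probably after a lag while already farnesylated protein turns over, with the clearest separation in the final hours. Apical length should track the vehicle curve throughout.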